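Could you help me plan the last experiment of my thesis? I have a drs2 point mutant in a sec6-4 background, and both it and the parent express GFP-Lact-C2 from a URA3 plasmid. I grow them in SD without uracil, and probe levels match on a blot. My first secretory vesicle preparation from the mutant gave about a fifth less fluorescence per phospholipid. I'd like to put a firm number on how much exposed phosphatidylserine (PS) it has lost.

The most important addition is a third strain, sec6-4 cho1Δ carrying your plasmid. It makes no PS, yet its vesicles will fluoresce, in SD possibly at two-thirds of the parental level. Matching probe expression cannot cancel this additive background. At that level, your drop of a fifth would mean losing about 60% of exposed PS. The background's size is poorly established, so you need your own value.

1. Grow all three strains together in the same medium with 1 mM ethanolamine, which cho1Δ needs. Rich medium should lower the background, so switch if you can maintain the probe and your mutant stays viable after the temperature shift. Never apply one medium's background to another. A probe that cannot bind PS makes a useful extra control.

2. Shift to 37 °C for two hours. Lyse spheroplasts, clear at 13,000g, pellet at 100,000g, and float through 15–30% Nycodenz. Include 0.1 M NaCl, which limits nonspecific binding but will not remove the background.

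3. Assay every fraction for fluorescence and phospholipid phosphate. You need a clean lipid peak that coincides with Pma1 and is missing from unshifted cells. Take fluorescence per phospholipid across the peak and its neighbours.

4. For each independent preparation, calculate relative exposure as (mutant − cho1Δ) / (parent − cho1Δ). The loss is one minus this value. Report its uncertainty, which subtraction enlarges.

5. Test the mutant against both controls. If it matches cho1Δ, write "no detectable exposed PS". If the controls overlap, the assay cannot answer your question.

State in your thesis that the result covers low-density vesicles and rests on two unproven assumptions: equal background across strains and a linear response above it. Before attributing the loss to defective flipping, measure total vesicle PS to check for reduced supply.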